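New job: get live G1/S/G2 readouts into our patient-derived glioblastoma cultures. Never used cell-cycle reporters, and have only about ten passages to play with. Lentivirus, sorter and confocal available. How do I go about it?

I'd use lentiviral PIP-FUCCI, available through Addgene, and sort a pool, since cloning costs passages and heterogeneity. One vector gives green G1, red S and double-positive G2 nuclei, whereas classic FUCCI can't separate S from G2.

- Freeze untransduced backups first, and test your virus on an easy line.
- Use concentrated virus in serum-free medium to avoid differentiation. Try MOIs of 1, 3 and 5 overnight on dissociated cells, keeping the well nearest 30% positive. Skip polybrene, which can be toxic to these cultures.
- After five to seven days, sort cells positive for either color through a 100 µm nozzle. Taking only the brightest or double-positive cells biases the pool. Expand and bank by the third or fourth passage.
- Image on laminin-coated glass every 15 to 20 minutes for 72 hours or more, at 37°C with CO2 and minimal laser power, using 514 or 488 nm plus 561 nm.
- Validate with a 30 minute pulse of 10 µM EdU plus DAPI, and compare growth with the parent culture.

Early S nuclei are dim in both colors, so collect transmitted light to help tracking. FUCCI(CA) is a good alternative if a neighboring lab has it working. If you use the two-vector FUCCI-4 instead, I'd delete its H1-Maroon1 histone marker before packaging, since the other three colors cover G1, S and G2. Stable expression of that fusion can slow U2OS growth, though it may not affect your cells. If you can spare only one channel, use fluorescent PCNA, though scoring its foci needs higher magnification.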